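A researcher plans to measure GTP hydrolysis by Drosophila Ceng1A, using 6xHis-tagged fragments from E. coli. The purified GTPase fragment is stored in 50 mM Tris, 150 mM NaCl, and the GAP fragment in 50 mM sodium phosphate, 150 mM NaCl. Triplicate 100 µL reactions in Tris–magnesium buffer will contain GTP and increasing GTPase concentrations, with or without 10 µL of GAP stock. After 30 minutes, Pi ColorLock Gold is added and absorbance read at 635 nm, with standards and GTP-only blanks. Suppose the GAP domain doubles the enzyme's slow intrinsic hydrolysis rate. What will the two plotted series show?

I first want to know what else could supply phosphate, because ColorLock detects it regardless of origin. A co-purified bacterial phosphatase could add some, but the GAP storage buffer is a much larger and certain source. Diluting 10 µL of 50 mM sodium phosphate into 100 µL gives 5 mM phosphate, or 500 nmol per reaction, before any hydrolysis.

The assay's working range extends to roughly 50 µM, so I am about a hundredfold above it. A slow GTPase would probably release micromolar to tens of micromolar phosphate in 30 minutes, and doubling that would be invisible. The GTP-only blanks lack this buffer, and even a GAP-only blank could not rescue a saturated reading.

I therefore expect the series without GAP to rise modestly with GTPase concentration. The series with GAP will be flat at or beyond the assay's ceiling, even with no GTPase, and may precipitate. It could look like enormous stimulation, but will not reveal the twofold effect. I would exchange the GAP fragment thoroughly into Tris and NaCl, then include a GAP-plus-GTP control without GTPase. After background subtraction, the GAP series should have about twice the slope.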